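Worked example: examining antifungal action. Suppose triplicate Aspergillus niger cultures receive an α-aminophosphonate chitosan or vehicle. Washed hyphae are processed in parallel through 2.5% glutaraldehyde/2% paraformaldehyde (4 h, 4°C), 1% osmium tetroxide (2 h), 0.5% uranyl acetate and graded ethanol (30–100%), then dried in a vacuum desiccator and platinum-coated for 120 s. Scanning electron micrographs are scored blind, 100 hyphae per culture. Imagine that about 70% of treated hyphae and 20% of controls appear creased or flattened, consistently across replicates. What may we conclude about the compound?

We may conclude that the compound alters the hyphae, making them much more prone to creasing and collapse, consistent with damage to the cell wall or membrane.

It is reasonable to ask whether preparation produced these shapes, because dehydration shrinks cells and surface tension during vacuum drying can flatten them. That may well explain much of the 20% seen in controls. However, both groups went through the same fixatives, ethanol series and drying in parallel. For processing to flatten an extra 50% of the treated hyphae, they would already have to be more fragile, which would itself be an effect of the compound.

The difference is also large, about 3.5-fold, and it recurs across the three cultures, which are the true replicates. Blind scoring prevents expectation from deciding which hyphae count as creased. The images do not identify a molecular target, but the rise from 20% to 70% is good evidence that treatment compromises hyphal structure.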